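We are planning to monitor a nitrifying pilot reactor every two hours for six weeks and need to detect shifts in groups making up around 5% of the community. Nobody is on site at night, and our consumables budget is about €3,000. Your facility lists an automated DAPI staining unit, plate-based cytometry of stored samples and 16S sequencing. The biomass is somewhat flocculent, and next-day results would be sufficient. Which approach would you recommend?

I'd use plate-based cytometry of stored samples, collected by a refrigerated autosampler, with 16S sequencing on a small subset. You will have 504 time points at about €6 each, which should cover DAPI staining comfortably but is unlikely to cover sequencing them all. Since next-day results suffice, there is little reason to risk flocs blocking the automated stainer overnight.

Secure the autosampler first, ideally by borrowing a standard 24-bottle wastewater unit. Draw from a well-mixed zone through wide tubing, purge between samples and hold them at 4 °C. Twelve samples a day fills it in 48 hours, so plan for weekend visits.

Fix each morning's batch identically. A reasonable starting point is 2% formaldehyde for 30 minutes, followed by washing and storage in 70% ethanol at minus 20 °C. For measurement, wash, disperse by mild sonication, pass through a 50 µm mesh and adjust to a constant cell density. Stain with about 1 µM DAPI for a fixed time of at least an hour. Record around 200,000 cells, and include beads and a fixed reference sample on every plate.

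A 5% group then gives 10,000 events, so preparation will limit your sensitivity more than counting will. Spend a week beforehand testing five replicate preparations and comparing immediate fixation with your longest cold hold. Check dispersal under the microscope, because nitrifiers form tough microcolonies that the mesh can selectively remove.

Allow roughly €1,200 for cytometry, €1,200 for sequencing 20 to 30 samples, depending on quotes, and €600 for repeats. Freeze an unfixed pellet from every time point, then sequence those around interesting shifts, since DAPI clusters alone do not identify organisms.

The automated unit becomes preferable if you need results within hours for process control and can disperse the flocs reliably. If they resist even manual dispersal, sequence fewer time points and follow the nitrifiers by qPCR.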